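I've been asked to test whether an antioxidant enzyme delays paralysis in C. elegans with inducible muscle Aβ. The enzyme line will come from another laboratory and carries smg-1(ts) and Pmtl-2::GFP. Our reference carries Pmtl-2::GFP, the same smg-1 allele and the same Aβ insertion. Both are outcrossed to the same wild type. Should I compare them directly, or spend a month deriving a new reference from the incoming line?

Strains from different sources make me wonder about the extras used to build them, since an unequal extra can pass for an effect of the gene being tested. The familiar case in this assay is rol-6(su1006). Rollers paralyze later than intestinal GFP strains with the same construct, which can imitate protection.

That would require a Roller on one side of my comparison. Reading the genotypes again, I find the same intestinal marker on both sides, so there is no marker difference for a new reference to remove.

I'll compare them directly. I'll shift third-stage larvae from 16°C to 25°C, score every two hours from hour 12, and take the difference in time to 50% paralysis within each of three runs.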